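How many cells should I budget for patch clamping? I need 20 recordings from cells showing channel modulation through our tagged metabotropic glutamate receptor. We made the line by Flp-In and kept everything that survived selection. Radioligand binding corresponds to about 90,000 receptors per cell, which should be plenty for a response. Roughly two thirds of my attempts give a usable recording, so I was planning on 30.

Dividing by your recording success rate assumes every cell has enough receptor, which neither Flp-In nor selection guarantees. Some receptors give even pools, while others span undetectable to very high expression.

Stain the tag, count cells by their nuclei, and find the fraction f indistinguishable from parental cells. Budget 30/(1 − f) attempts. Until then, trial values of 0, 0.25 and 0.5 give 30, 40 and 60, and a broad spread among positives could require more. Check staining against a functional readout too, because apparently negative cells may still signal.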